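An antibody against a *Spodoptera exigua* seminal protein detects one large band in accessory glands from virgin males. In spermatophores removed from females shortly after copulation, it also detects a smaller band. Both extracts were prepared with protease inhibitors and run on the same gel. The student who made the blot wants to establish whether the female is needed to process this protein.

Crediting the female with the cut would confuse location with cause. Between gland and sample, the protein meets both other male secretions and female fluids, so either could supply the protease. Distinguishing them requires a spermatophore formed without her. Since males continue once started, gently separate pairs after five minutes, let each male finish, then promptly freeze his spermatophore, extract with inhibitors and blot. If the smaller band persists, it points to his protease, as is known for one protein. Include virgin female tract controls, because brief contact could leave traces.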